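Dear student,

Once a response has all the drive it needs, much can be taken away before anything shows.

Prostate cancer cells on an androgen receptor blocker offer an example. Under mild stress they gather RNA and protein into granules, and knocking down the receptor slows this. Under severe stress the lag vanishes, probably because the stimulus overwhelms any need for assistance.

Fly courtship offers another. A chromosome segment from a donor species can shift a hybrid male's preferences, yet he still spurns donor females entirely, probably because several cues each put him off. In both cases, an unchanged outcome conceals a real change underneath. That bears on your choice.

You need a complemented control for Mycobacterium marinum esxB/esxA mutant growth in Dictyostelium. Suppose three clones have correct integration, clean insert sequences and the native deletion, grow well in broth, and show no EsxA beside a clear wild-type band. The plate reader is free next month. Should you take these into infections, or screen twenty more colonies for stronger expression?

Here growth corresponds to granule formation or rejection, and EsxA supply to what has changed underneath. Screening further assumes that low supply means poor growth, and could cost you weeks. There is one difference: those researchers want to expose a hidden change, so they need a milder test. You only need growth restored, so your assay can stay as it is.

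Use the three you have. A complement can grow roughly like wild type without detectable EsxA, probably because the requirement lies below the blot's detection limit. The evidence is narrow, so rescue isn't guaranteed. Follow all three beside wild type and mutant for about 72 hours at 25°C, in at least three independent experiments. Report them all, and accept those that reproducibly outgrow the mutant and approach wild type.

Warmly,
Your mentor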